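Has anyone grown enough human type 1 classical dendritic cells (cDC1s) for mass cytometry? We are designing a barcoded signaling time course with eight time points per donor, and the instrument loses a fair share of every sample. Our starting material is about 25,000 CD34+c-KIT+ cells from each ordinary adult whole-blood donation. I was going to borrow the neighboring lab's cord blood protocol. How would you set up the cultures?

Cord protocols can disappoint here, since non-mobilized progenitors may not expand feeder-free and struggle on OP9-only layers. Put 1,000 straight into each round-bottom well containing 2,250 human marrow mesenchymal stromal cells and 750 OP9-hDLL1, irradiated and plated the previous day. Feed with FLT3L, SCF, TPO, GM-CSF, IL-7 and M-CSF for two to three weeks. You should get roughly hundredfold growth, about ten times what OP9/OP9-hDLL1 delivers, with cDC1-like cells more frequent. Evidence is limited and people's results are mixed, so compare gated counts on both feeder layers before buying instrument time.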